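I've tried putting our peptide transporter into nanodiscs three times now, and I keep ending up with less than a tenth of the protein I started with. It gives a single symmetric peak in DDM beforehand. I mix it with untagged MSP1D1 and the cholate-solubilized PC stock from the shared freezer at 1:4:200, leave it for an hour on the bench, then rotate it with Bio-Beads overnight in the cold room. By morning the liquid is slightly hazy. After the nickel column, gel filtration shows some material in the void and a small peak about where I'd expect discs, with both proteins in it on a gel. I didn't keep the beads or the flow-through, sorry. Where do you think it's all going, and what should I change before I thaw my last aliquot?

My best bet is that the transporter aggregates as detergent leaves, then is lost as haze and on the beads and column. Your ratio is plausible, but it provides only two discs per transporter and relies on that shared stock, which could be degraded, at the wrong concentration or the wrong PC. DMPC needs about 24 °C and DPPC about 41 °C, so neither assembles well in the cold room.

Before thawing anything, make empty discs with the old stock and with fresh POPC, at 1:65 MSP:lipid and 20 mM final cholate. If only the old stock fails, you have your culprit. If both fail, suspect the MSP or detergent removal.

Once empties look clean, try 20 to 30 µg portions of transporter at 1:10:550 with fresh lipid, and at 1:10:1100 with the roomier MSP1E3D1. Incubate on ice, since the bench hour in cholate may be damaging it, and add washed beads in three portions to about 0.5 g/mL total.

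Run equivalent amounts of input, pelleted haze, an SDS extract of the beads, flow-through and eluate on a gel. Transporter in the pellet means aggregation, on the beads calls for fewer beads, and in the flow-through calls for longer batch binding. Scale up only the winner, and if none works, try saposin or stay in DDM.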